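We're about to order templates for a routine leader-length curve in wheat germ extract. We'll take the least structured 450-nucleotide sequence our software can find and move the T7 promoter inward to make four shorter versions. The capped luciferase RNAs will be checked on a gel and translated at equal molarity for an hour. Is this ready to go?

One thing gives me pause: the longer the construct, the more software-selected sequence it holds. A search that suppresses one property tends to overuse a few patterns, whose dose then tracks the variable you care about.

Low-structure searches can favour cytosine-rich motifs reported to repress translation in budding yeast, where their buildup probably masquerades as a cost of length. I don't know whether wheat germ responds to them. If it does, your curve will be too steep. Moving the promoter also changes the sequence where ribosomes load.

Before ordering, plot motif count against length. If it climbs, rerun the search with those motifs and upstream start codons prohibited. Either way, fix the first 45 nucleotides and start codon context, and vary only the interior. Include one motif-rich 450-nucleotide leader with the same ends. It should underperform its motif-free partner if your extract is sensitive.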